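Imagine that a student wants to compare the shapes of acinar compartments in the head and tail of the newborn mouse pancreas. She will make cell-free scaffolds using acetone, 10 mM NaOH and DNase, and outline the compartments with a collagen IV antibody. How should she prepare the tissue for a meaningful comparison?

**What would most people try first?** They would decellularize directly, trusting brief, weak alkali to spare the matrix.

**Why would that spoil her comparison?** Newborn mouse pancreas collapses under this sequence. Collagen remains, but the basement membranes are disrupted, so she would be comparing deformed compartments.

**What should she do instead?** She should crosslink first, which maintains the architecture and still allows the cells to be extracted. She should agitate the tissue in 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature, rinse with water, and then start the acetone.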